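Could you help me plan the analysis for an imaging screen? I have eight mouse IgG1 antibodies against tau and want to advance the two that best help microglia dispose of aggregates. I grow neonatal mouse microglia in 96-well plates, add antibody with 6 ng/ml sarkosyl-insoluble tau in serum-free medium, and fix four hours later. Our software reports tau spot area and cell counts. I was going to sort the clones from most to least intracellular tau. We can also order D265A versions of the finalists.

Sort in the other direction, by how far each clone lowers tau. What you stain at four hours is what entered minus what was destroyed. An IgG1 that engages Fcγ receptors promotes lysosomal clearance and can leave roughly half the control signal. Without that engagement, complexes apparently still enter but are poorly degraded, and staining can roughly double. Your planned order could select the two worst clearers.

1. Incubate tau with each clone at 0.01–10 µg/ml for 30–45 minutes at 37°C before adding it. Include matched isotype, tau-only and untreated wells.
2. Run a time course and fix when control tau is well above background. Fixing early does not guarantee a pure uptake measurement.
3. Stain with a non-mouse antibody whose epitope is far from those of your clones. Record S, the above-background tau spot area per viable cell.
4. Calculate R = S(clone)/S(isotype) at each dose within each preparation. Rank by 1 − R, largest first, across doses and three preparations.
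5. Check the leaders, because blocked entry or masked detection also dims cells. Use the D265A versions, or add anti-CD16/CD32 from 1.5 hours beforehand, titrating up to about 3 µg/ml. Tau should rebound, perhaps above control. A rebound with unchanged variable domains argues against masking.
6. Titrate bafilomycin A1 or chloroquine from one hour beforehand, with and without antibody. Restored staining supports lysosomal involvement. Expect tau-only wells to rise too, so this neither separates antibody-driven from basal degradation nor measures uptake cleanly.
7. Confirm arrival in acidic compartments with pHrodo-labelled antibody. Include wells without tau, since free antibody also enters. If you need uptake itself, measure tau loss from the medium as well.

The evidence for this pattern is narrow, so let these controls establish the direction in your cultures, especially if you change the cells, isotype, tau dose or detection. Epitope loss does not prove complete degradation or benefit in animals.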